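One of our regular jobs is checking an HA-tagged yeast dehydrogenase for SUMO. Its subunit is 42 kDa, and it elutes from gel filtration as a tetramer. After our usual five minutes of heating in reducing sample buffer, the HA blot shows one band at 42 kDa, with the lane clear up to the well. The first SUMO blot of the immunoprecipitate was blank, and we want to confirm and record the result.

Use the normal preparation. Oligomers can hide SUMO from antibodies when they stay assembled through SDS-PAGE, and those samples call for prolonged incubation in 2× SDS loading buffer. This enzyme already runs entirely at its subunit mass, so no tetramer remains on the blot to conceal anything.

1. Lyse tagged and untagged cells in the cold with fresh NEM. This inhibits the SUMO proteases that would otherwise strip the modification during handling.
2. Immunoprecipitate with anti-HA and wash both sets of beads alike. The untagged sample will identify antibody chains and proteins that stick to the resin.
3. Heat in reducing sample buffer for the usual five minutes. That already separates the subunits, and further heating would only risk fragmentation or aggregation.
4. Load duplicate gels and include a known SUMOylated sample. A blank means nothing unless the antibody detects yeast SUMO in the same run.
5. Probe one membrane for HA and the other for SUMO, taking short and long exposures. Modified protein is often a small share of the total and is easily missed at short exposure.
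6. Inspect the region around 57–62 kDa and above. Each SUMO adds roughly 15–20 kDa to the apparent mass, and a true conjugate should react with both antibodies.
7. If a candidate appears, wash a fresh portion of beads free of NEM and treat it with SUMO protease beside a mock reaction. Loss of the shifted band only with protease confirms that the shift is due to SUMO.
8. If no candidate appears, check that the enzyme was recovered and the positive control worked, then record that SUMOylation was not detected under these conditions. This wording allows for modification below the detection limit or under other growth conditions.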